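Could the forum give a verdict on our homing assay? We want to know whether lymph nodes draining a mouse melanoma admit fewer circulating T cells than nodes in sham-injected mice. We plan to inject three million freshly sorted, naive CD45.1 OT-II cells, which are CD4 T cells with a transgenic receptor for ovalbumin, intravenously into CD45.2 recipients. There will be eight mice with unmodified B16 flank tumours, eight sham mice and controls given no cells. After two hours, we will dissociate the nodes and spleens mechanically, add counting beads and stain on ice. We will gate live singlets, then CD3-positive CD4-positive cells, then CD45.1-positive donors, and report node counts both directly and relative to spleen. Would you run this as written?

I need the donor count at two hours to reflect entry into the node, so what else could make it differ between tumour and sham mice?

Antigen recognition could trap the cells or lower their surface CD3, pushing them out of the gate. But OT-II cells recognise ovalbumin, and these B16 tumours are unmodified, so I can drop that. Two hours is also too short for division or for an adaptive response against the donors. From what I know of naive CD4 cells, they usually stay in a node for many hours, so differences in exit should contribute little.

Could the tumour mice simply have fewer donors available, through a poor injection or diversion elsewhere? That is possible, but the spleen gives a reference for delivery. Melanoma can alter the spleen too, which would worry me if the ratio were the only readout. With direct counts alongside it, I could see whether a changed denominator was driving the result.

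Draining nodes often enlarge, and extra host cells would dilute the donor percentage even if entry were unchanged. The beads deal with that by giving donors per node, which is the quantity the question asks about. An enlarged node might admit the same total less efficiently per vessel, but that is a separate question about mechanism.

I also wonder about recovery. Mechanical dissociation is poor for stromal cells and some dendritic cells, but naive lymphocytes come out readily, and I see no particular reason for them to be selectively lost here. Nor do I expect the singlet gate to discard many as stable conjugates without their antigen. CD45.1 distinguishes donors cleanly, and the mice given no cells will reveal any background. Three million cells should ordinarily put hundreds to thousands in a skin-draining node, enough that variation between mice will matter more than counting noise. Eight per group is reasonable for a substantial effect.

None of these objections holds up against the design, and I am fairly confident it measures what they want. I would run it as written.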